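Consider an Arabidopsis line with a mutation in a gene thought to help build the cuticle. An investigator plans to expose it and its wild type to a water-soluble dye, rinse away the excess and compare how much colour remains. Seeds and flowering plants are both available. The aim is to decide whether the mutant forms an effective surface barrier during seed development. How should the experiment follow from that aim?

Stain dissected embryos that are fully expanded but immature, beside wild type of the same stage. The procedure follows from how tissue comes to be coloured.

Dye enters through the surface as it is at the moment of staining. A seedling's surface reflects both seed development and everything since, so its colour cannot date a defect. Some signalling mutants leak as embryos and as seedlings. At least one cutin-biosynthesis mutant looks similar as a seedling, but its embryos stain about like wild type. Since two histories produce the same seedling result, the embryo must be tested directly.

Uptake also depends on development. In wild type it first falls noticeably at mid torpedo and keeps falling, even though electron microscopy shows a continuous cuticle from heart stage. A delayed embryo could thus mimic a defective one. Wounds admit dye too, and a faulty stain could hide a leak. Each step controls one of these influences.

1. Mark flowers at anthesis, and find an age at which wild-type embryos are fully expanded and exclude dye.
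2. Dissect mutant, wild-type and leaky ale1-4 siliques of that age in parallel. Verify matching stages and reject injured embryos.
3. Submerge them in baskets for one minute, starting with 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween-20. Rinse five times in excess tap water.
4. If wild type stains or ale1-4 does not, correct the staging, handling or dye. Then score about 30 embryos per line.
5. For comparison, give plated, stratified seeds six hours of light and four dark days, stain them for one minute, rinse gently and score the cotyledons.

Finally, uptake takes time, so a brief dip could overlook a mild defect. If only seedlings leak, expose fresh mutant and wild-type embryos for longer. Report an embryonic barrier defect if the embryos differ, and otherwise report leakage detectable only later, without declaring the embryonic cuticle normal.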